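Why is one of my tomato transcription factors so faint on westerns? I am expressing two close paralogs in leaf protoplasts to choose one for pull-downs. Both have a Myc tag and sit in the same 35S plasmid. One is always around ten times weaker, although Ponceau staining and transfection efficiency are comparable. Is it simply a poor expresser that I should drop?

Clone both paralogs into another plant vector with a different 5′ leader before dropping either. Read the sequence from promoter to start codon, since differently named plasmids often share that stretch. Keep the tag and the immediate start codon context as they are.

Your comparison feels controlled, but a backbone's effect depends on what you put in it. It can suppress one paralog while hardly hindering the other, and it will do so reproducibly with perfect loading and delivery. That can explain virtually an entire gap, although there is too little evidence to say how commonly, especially in plants.

Test the four plasmids in one protoplast batch, with two preps of each, and repeat with fresh batches. Use serial lysate dilutions to find quantifiable bands, normalize to Ponceau, and work out weak divided by strong for each vector. You need both paralogs because the new vector might simply boost everything.

If the quotient climbs toward one, your “poor expresser” was limited by its construct. If it stays put, checking transcript levels and stability makes sense.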